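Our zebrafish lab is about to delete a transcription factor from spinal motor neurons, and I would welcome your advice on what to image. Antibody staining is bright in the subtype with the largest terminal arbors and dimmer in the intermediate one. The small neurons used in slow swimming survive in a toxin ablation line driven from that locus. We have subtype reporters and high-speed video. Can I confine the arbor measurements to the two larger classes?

Include the small neurons, because they could express too weakly to be ablated and still depend on the factor. Measure their fluorescent in situ signal as mean intensity minus background per cell, with mutant tissue checking specificity. If transcript is present, predict that their already small arbors shrink further, alongside those of the larger classes. Compare matched segments, and quantify the speed and regularity of slow swimming, since larvae may still swim but less well. This expectation comes from a single mouse factor, so test it in a pilot clutch.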